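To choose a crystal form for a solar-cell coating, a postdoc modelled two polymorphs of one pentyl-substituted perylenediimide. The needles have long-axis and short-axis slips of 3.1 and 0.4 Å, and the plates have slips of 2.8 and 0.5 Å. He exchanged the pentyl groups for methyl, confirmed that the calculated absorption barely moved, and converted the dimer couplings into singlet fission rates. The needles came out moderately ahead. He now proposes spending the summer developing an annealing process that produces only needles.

Before committing the summer, he needs to establish whether the deleted atoms affect the choice. Both forms have slips that can bring pentyl hydrogens against the adjacent π core. Methyl cannot reach that far. Losing the contact can leave absorption untouched while changing the coupling by up to about a factor of two, and hence the rate by about four. Having the same molecule in both forms does not make the errors cancel, because similar packings can shift in opposite directions.

The main repair is to the dimers. He should inspect each with its pentyl groups intact and retain every contacting chain through the atoms that approach the partner's core. Ethyl is the minimum. The retained piece must point as it does in the crystal, with slips and stacking distance unchanged.

Next he should obtain ground, excited singlet, triplet, cation and anion monomer states, for which CASSCF(8,8) is a workable start. Both charge-transfer configurations must be mixed into the singlet excitations and separately into the triplet pair, or the coupling will typically be about ten times too small. From the Hamiltonian elements H and overlap S of these initial and final states, he can calculate V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²). He should do so for both excitons, as the dark one can couple far more strongly.

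The case for ethyl rests on few calculations. For each form with contacts, he should therefore compare V with the full pentyl result at one affordable level, add carbons until they agree, and use that model thereafter.

Finally, he should compare V² exp(−ΔE/2kT), taking ΔE as the dynamically correlated triplet-pair energy minus the singlet energy. Small caps are adequate for ΔE. Fission rate justifies pursuing needles only if their lead survives and clearly exceeds the uncertainty left by trimming the chains.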